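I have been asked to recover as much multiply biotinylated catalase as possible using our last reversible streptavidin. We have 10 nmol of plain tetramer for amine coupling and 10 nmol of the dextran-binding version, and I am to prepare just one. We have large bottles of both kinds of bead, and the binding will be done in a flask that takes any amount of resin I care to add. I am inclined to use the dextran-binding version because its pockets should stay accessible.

Would anything cancel that advantage? It can be lost when bed volume is fixed, because a fusion may saturate its beads at a low ligand density. My volume is unrestricted, though, so I can add enough dextran to anchor all 10 nmol with room to spare for rebinding. With equal amounts of ligand either way, targets bound per tetramer decides the yield, and orientation should improve that. I will use the fusion as planned and assay the unbound and eluted catalase to check the recovery.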